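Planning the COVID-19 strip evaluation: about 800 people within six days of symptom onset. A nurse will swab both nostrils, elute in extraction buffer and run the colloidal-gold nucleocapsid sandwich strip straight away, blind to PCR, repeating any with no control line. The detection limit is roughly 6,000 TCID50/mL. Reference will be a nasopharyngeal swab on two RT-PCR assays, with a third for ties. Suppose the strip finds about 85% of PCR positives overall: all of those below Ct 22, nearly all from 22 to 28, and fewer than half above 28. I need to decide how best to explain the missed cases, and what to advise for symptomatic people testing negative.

The useful clue is where your misses fall. Detection declines as Ct rises, which is what you expect when antigen drops below the strip's threshold while PCR can still amplify the RNA.

A sandwich strip can also fail when excess antigen saturates both antibodies separately. To explain your misses, though, this hook effect would have to strike the most heavily loaded samples, and you detect every one below Ct 22. Samples above Ct 28 hold roughly a hundredfold less RNA or lower still, so saturation is not a credible explanation.

You are also comparing nasal with nasopharyngeal swabs. Differences in site and collection could push borderline samples under the threshold and account for the occasional miss at Ct 22–28, but they cannot be causing widespread failure given the near-complete detection there.

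I would attribute the misses to low antigen near or below the detection limit, with some sampling variation, and report sensitivity by Ct band and symptom day. Advise symptomatic people that a negative does not exclude infection, since about one in seven cases is missed and viral load may still be rising. They should take precautions and retest in 48 hours, or get PCR promptly if they are high risk or treatment depends on it.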